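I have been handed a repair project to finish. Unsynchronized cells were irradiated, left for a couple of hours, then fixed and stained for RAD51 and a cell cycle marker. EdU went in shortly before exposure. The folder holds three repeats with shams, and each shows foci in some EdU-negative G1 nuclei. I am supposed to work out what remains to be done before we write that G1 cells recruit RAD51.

Our claim concerns where these cells were when damaged, yet my images show where they ended up. Could a G2 cell have divided in between? If the checkpoint leaked, it would give me two damaged 2N daughters, both without EdU because replication was already over. I would correctly call them G1 and draw the wrong conclusion in every repeat.

So I need a run in which division is prevented. I will treat sham and irradiated dishes with vehicle or nocodazole, from an hour before exposure until fixation two hours after it. I will try 50 ng/mL and check that the shams collect mitoses with no anaphases or telophases. Any fresh medium must contain the drug.

Leaving out EdU-positive, mitotic and 4N cells, I will count about 200 G1 nuclei per set in three experiments and subtract each sham from its irradiated partner.

If the G1 foci vanish while S/G2 foci survive, they were probably inherited. If they remain, our claim gains support. Until then, I can write only "in G1 at fixation."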